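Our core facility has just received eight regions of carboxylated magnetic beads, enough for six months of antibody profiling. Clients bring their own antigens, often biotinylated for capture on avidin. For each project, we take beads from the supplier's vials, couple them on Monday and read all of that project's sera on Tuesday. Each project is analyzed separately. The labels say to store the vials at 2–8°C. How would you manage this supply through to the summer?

The beads that will spend six months in your refrigerator have no protein attached. Follow the label and keep them there.

Storage becomes a concern when beads already carrying antigen must serve for weeks or months. Less stable proteins, notably biotinylated ones on avidin, can then give rising or falling signals at 4°C, and the remedy is to freeze single-run aliquots at −80°C right after preparation. Your antigens spend just one night on the beads, so you have no reason to add that step.

Keep the stock vials tightly capped, protected from light and at 2–8°C, and check that their expiry dates cover your schedule. For each project, resuspend the stock thoroughly, withdraw what you need and record the lot number. Couple, load and block as you do now, then count the beads and refrigerate them overnight in your normal storage buffer. On Tuesday, pool the regions and run the samples with blanks, negative serum and freshly thawed positive serum to confirm that each coupling worked.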